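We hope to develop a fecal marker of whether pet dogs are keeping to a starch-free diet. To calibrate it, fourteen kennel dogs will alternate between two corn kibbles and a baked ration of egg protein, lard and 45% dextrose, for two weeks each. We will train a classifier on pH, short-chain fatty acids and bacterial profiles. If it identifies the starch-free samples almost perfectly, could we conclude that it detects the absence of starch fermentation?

All your examples of "absent" come from one preparation, in which something else fills the vacancy. Whatever that stand-in does to the body will be perfectly aligned with the label, and no statistical method can tell the two apart.

In your ration the stand-in is a heavy dose of sugar, which can give dogs diarrhea, probably because it holds water in the bowel. Fecal pH can then be more than a unit higher, fatty acids about two-thirds lower, and dozens of taxa altered. Your classifier might be an excellent diarrhea detector that would accuse the owners of healthy, compliant dogs of cheating.

Good separation would thus leave your question open, because a 45% dextrose diet can produce that signature through illness. Not every lab sees this, so check it in your kennel. Compare stool scores, fecal dry matter, intake and weight across the rations before training anything. Expressing fatty acids per gram of dry matter corrects for dilution, but won't make diarrheic samples valid.

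If stools are loose, recalibrate with a starch-free food that the dogs tolerate, scoring 3.5–4 on a scale from 1 (liquid) to 5 (hard). Be ready for a much weaker signal, since tolerated foods can differ fourfold in resistant starch and yield nearly the same total fatty acids and microbiota.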